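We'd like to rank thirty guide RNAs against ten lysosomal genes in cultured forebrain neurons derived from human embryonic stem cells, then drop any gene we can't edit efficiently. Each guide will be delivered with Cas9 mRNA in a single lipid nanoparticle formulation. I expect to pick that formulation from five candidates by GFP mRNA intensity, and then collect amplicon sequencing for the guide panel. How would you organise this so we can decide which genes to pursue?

Choose the carrier by comparing editing across all five candidates before you start the guide panel. Every verdict on a gene will depend on that carrier, and a poor one could make usable guides look inadequate. GFP intensity doesn't protect you from this. In human neurons cultured from stem cells, the dimmer of two formulations can edit more than twice as well, even when the other is several times brighter. That doesn't make dim particles better as a rule, and the frequency of such reversals hasn't been established.

Start with your GFP plate, treating it as evidence of delivery and a first look at toxicity. Low intensity should not remove a candidate.

Next, take one chemically modified guide, preferably one you already know cuts, and combine it with Cas9 mRNA at a 1:1 mass ratio. Put this same cargo into each of the five formulations. Apply each to three wells at the same total RNA, for which 125 ng per 20,000 cells in 100 µL is workable.

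Give all fifteen wells two weeks, then note survival and sequence the amplicon. Neurons gain insertions and deletions gradually, and the level has not plateaued by the fourth day. Reading early would understate final editing, both here and when you judge the genes.

Select the highest-editing formulation among those with survival you can accept. If it happens to be the brightest, keep it. Before buying enough for thirty guides, verify its lead with freshly made particles on a different batch of neurons. Should you later move to another cargo, such as a base editor, compare the carriers again.

Finally, run the panel in the confirmed formulation, with dose and harvest day held constant. Rank the guides within each gene, and use those results to decide which genes stay in the project.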